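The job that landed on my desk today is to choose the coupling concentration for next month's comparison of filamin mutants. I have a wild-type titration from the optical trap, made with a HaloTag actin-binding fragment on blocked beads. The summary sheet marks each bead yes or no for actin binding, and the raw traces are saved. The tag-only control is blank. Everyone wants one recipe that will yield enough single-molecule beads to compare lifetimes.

I could pick the concentration where a tenth of the beads say yes, but I need to know what earned a yes. A bead that bound once and stopped may have carried adsorbed filamin that the trap pulled off. If those beads are common, my recipe will deliver far fewer usable beads than promised, and their lifetimes could partly reflect anchor failure. The tag-only control contains no filamin, so it cannot tell me.

I will rescore the traces, calling a bead active only if it has two or more separate loaded events. Single-event beads get their own column, stay in the denominator and provide no lifetimes. I also need filament contact lasting about six mean waiting times, or I will wrongly reject too many real molecules. Then I can choose the concentration giving about 10% active beads.

Before circulating it, I will run the full fusion on beads without ligand, changing nothing else. The evidence behind the two-event cutoff is thin, and if these beads pass, I must raise it or wash more thoroughly. I should also confirm that each mutant rebinds fast enough for the rule to apply.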